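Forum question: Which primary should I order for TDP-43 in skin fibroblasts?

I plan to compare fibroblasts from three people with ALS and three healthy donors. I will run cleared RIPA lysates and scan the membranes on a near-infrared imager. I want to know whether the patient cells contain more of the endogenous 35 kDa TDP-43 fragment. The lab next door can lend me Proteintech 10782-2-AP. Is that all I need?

Best answer: Test Abcam ab57105 beside the borrowed antibody before running your donors. Load duplicate lanes of healthy, patient and TDP-43 knockdown fibroblast lysates, probe one set with each, and view both overexposed. Look for a 35 kDa band that falls with knockdown and is measurable in healthy cells. That fall supports its identity without proving it.

A good 43 kDa band won't tell you whether you can see the scarce fragment. In SH-SY5Y RIPA lysates, both antibodies show full-length protein, but ab57105 picks up a faint 35 kDa band that 10782-2-AP does not reliably detect. Your patients could therefore look normal simply because the blot misses the band. The evidence is limited, results differ between labs, and the advantage is not established in fibroblasts, hence the test.

Quantify from unsaturated raw data, subtracting local background and checking for spill from 43 kDa. Express the fragment relative to both a loading control and full-length protein.

Use whichever antibody passes, or either if both do. If neither does, report the fragment as undetected, not absent.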